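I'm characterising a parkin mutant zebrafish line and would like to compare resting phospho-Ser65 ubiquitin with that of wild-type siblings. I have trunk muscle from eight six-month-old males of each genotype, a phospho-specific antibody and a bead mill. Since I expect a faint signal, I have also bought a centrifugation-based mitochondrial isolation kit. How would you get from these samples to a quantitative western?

Leave the kit aside at first, and put the muscle straight into detergent. Isolation assumes that the mitochondria carrying your signal sediment like healthy ones. In parkin-deficient fly muscle, phospho-ubiquitin collects on enlarged, broken mitochondria, and crude fractions show little of an increase that is obvious in total lysate. Those organelles probably leave with the waste. This is only a possibility in fish, so the plan includes a test.

1. Chill RIPA buffer made of 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Add protease and phosphatase inhibitors.
2. Drop a small piece of muscle into 180 µL with 1.4 mm ceramic beads. This volume comes from fly work, so adjust it to your tissue. Do no spins before this point.
3. Mill for three 10-second bursts, cooling in between, and rest the tubes on ice for 10 minutes.
4. Centrifuge at 21,000 × g for 5 minutes. Transfer 90 µL of supernatant, centrifuge it for another 10 minutes and retain 50 µL.
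5. Assay the protein and run 30 µg per fish in LDS sample buffer, with both genotypes on each gel.
6. Transfer, stain for total protein and probe. Express each lane's antibody signal relative to its stain.
7. Digest a parallel aliquot with the deubiquitinase USP2, and count only signal that it removes.
8. To evaluate the kit, process muscle from each genotype while saving everything the instructions tell you to throw away. Blot all those pellets and supernatants alongside the mitochondrial fraction and the total lysate.

Use the kit only if it retains whatever difference the lysates show. A strong ATP5A band is insufficient evidence, because damaged mitochondria can lose that protein. If neither lysate gives a signal, trace amounts may still be present and could require phosphopeptide enrichment and mass spectrometry.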